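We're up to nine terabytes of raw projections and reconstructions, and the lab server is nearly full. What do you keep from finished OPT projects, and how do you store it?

I'd keep the raw projections and everything needed to reproduce the results, and delete most reconstructions. Volumes can be regenerated, whereas the specimen usually cannot be rescanned.

For each finished project, I'd archive the following:

- Keep all channels of the raw projections at their original bit depth, with acquisition logs and calibration images.
- Save the reconstruction settings, including voxel size, rotation axis correction and software version, plus the installer if possible.
- Preserve anything involving manual work, such as segmentations and landmarks, along with transforms, scripts and measurements.
- Retain the exact volumes behind publications, because later software may give slightly different results.
- Add a small preview volume and a plain text record of specimen, genotype, stage and stain.

Failed scans, trial reconstructions, duplicate exports and movie frames can go. Run a disk usage report first, as these may be your quickest saving. A 16 bit volume 1,024 voxels on each side takes about 2 GB, compared with about 0.8 GB for its 400 projections.

Store images as losslessly compressed TIFF or OME-TIFF, bundled by specimen with checksums. Compression varies with noise, so test one project before budgeting. Keep only active work, previews and a searchable index on the server.

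For the archive, my first choice would be institutional tape or cold storage, with a second copy elsewhere. If that isn't available, two 16 to 20 TB drives, each holding a full copy in a different building, are an inexpensive option, provided someone verifies them yearly and replaces them about every five years. Cloud archive tiers suit data you will rarely touch, but check retrieval fees. Published datasets can go to the BioImage Archive for free.

Before deleting anything, check your funder's and institution's retention rules, which often specify five to ten years. Then verify the checksums, restore one project and reconstruct a specimen using only the archived files. That exposes missing settings while you can still recover them.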